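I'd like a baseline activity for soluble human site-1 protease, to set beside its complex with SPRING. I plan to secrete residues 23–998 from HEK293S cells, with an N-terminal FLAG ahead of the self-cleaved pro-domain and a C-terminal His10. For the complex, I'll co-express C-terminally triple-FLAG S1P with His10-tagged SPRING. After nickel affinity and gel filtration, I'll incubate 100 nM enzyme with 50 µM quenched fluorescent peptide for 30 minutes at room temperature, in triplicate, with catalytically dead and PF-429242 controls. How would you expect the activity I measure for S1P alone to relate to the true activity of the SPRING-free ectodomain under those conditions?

Let's follow the protein through, starting with the N-terminal FLAG, which only the baseline construct carries. We can't assume that self-cleavage removes it, because pro-domain fragments can stay bound. However, it is a short, flexible tag at the far end of the pro-domain from the segments that occupy the active site. To mimic a need for SPRING, it would have to impair processing or strengthen that inhibition severalfold, which is unlikely. Inhibition by the retained pro-domain itself is part of the SPRING-free activity we want to measure.

Next come the cells, which make their own SPRING. Any that co-purified would add real S1P activity, and neither the dead mutant nor PF-429242 would expose it. If the complex were, say, twentyfold more active, roughly 5% occupancy would double our baseline. But endogenous SPRING is a scarce protein made with a Golgi membrane anchor, and whatever is shed should be greatly outnumbered by overexpressed, secreted S1P. We would expect only a trace, which matters mainly if we try to interpret a barely detectable signal.

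Then we have the nickel step. Leached metal and imidazole can affect enzymes, and His10 can carry a little nickel along. Gel filtration removes the free material, though, and a few ions per tag would amount to less than a micromolar in the assay, largely still bound to the tag. The complex also carries a His10 through the same steps, so selective inhibition of the baseline is unlikely.

We should therefore expect the measured activity to be a reasonable estimate of the SPRING-free ectodomain's true activity under these conditions, and well below that of the complex. We would take the PF-429242-sensitive signal above the dead-enzyme background and report it per total enzyme. If it sits near background, we would give an upper limit for the baseline and a minimum fold activation.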